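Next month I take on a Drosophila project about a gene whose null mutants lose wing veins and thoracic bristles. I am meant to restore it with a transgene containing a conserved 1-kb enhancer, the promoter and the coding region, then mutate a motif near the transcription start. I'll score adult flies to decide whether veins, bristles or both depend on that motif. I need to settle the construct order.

With just those two constructs, missing veins would be ambiguous. The fly might need the motif, or it might need it only because I cut away the enhancer's surroundings. Good rescue by the intact version cannot separate those readings.

The precedent is a plant gene, Lotus *NIN*. Roots carrying a mutated promoter motif still make nodules with a 5-kb enhancer fragment, but seemingly make none with 1 kb, an absence pictured rather than tallied. Root hair infection fails almost entirely at both lengths. Trimming can therefore mislead about one process while leaving the answer for another unchanged.

The main change I need is a longer enhancer, centred on the same core with a couple of kilobases of genomic DNA on each side. I'll pair each length with the normal and the mutated promoter, keeping everything else identical. All four go into the same landing site in one batch, and I'll cross them into the null background and rear them together, with nulls lacking a transgene as the baseline.

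After verifying that both normal versions rescue, I'll count complete veins and bristles as separate outcomes, blind to construct. Photographs will only illustrate the counts. For each outcome, I'll compare the mutation's effect at the two lengths.

Is this sure to uncover a false requirement? No. The length effect hasn't been established in flies, or at other genes at all, and even my long fragment could omit something useful. Agreement between the lengths would show only that the short one is adequate for this comparison.

So if both mutated constructs lose a structure, I'll edit the motif in the native gene before claiming a requirement. If neither loses it, the motif is dispensable for it in these transgenes. If only the short one loses it, I'll work with the long fragment and drop the word essential for that structure. I'm ordering all four.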